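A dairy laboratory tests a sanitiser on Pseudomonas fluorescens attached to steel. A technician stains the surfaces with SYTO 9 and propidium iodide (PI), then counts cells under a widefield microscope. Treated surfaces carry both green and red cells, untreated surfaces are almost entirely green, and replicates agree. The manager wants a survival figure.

**1. What can these counts establish?**

The green fraction sets a ceiling on survival among imaged cells, and the red fraction sets a floor on damage. SYTO 9 labels the cell edge as well as nucleic acids, and PI cannot dislodge it there. A damaged cell apparently emptied of nucleic acids keeps only a green outline, which blurs into a dot. Good replicates and healthy controls cannot exclude this.

**2. How can the technician improve the estimate?**

She should image treated, untreated and killed cells by structured illumination, viewing each channel separately. She counts PI-free green interiors (I), red interiors with or without green rims (R), and hollow green rings (H). The intact fraction is I/(I+R+H). If half the green cells were hollow, ordinary counting would double it. Claiming survival also requires colony counts.

**3. When might this reasoning fail?**

Frequent red shells around green interiors suggest extracellular nucleic acids and invalidate both limits. Also, evidence for rings comes largely from ethanol-treated Staphylococcus aureus, and laboratories disagree, so she should look for both patterns in her own samples.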